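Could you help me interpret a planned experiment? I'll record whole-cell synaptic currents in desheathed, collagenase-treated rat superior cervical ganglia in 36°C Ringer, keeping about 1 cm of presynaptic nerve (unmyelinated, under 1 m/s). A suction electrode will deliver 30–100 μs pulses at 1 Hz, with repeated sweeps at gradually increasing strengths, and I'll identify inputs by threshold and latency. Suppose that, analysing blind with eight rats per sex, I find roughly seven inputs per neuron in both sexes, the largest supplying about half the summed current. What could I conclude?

Each counted input begins as an axon recruited at the suction electrode. Its spike travels about 1 cm at under 1 m/s, taking more than 10 ms, so modest velocity differences separate arrivals considerably: axons at 0.5 and 0.4 m/s arrive 5 ms apart. Latency fluctuation could blur inputs together if it approached that spacing. At 36°C and 1 Hz, however, jitter should be roughly a few tenths of a millisecond, somewhat more near threshold. Two inputs would also need similar thresholds to be confused across repeated sweeps, so merging should be occasional.

The spike next releases acetylcholine, and the resulting current adds to those already recruited. A small, high-threshold input can disappear within the amplitude fluctuations of a large one, and any axon damaged during preparation contributes nothing. These losses make seven a lower estimate, but they would conceal a sex difference only if they were substantially greater in one sex, which nothing here suggests.

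Finally, the current reaches the pipette through the dendrites and series resistance. Imperfect clamp tends to understate the largest currents, making the half share approximate, but it would not manufacture a dominant input once escaped spikes are excluded.

The supported conclusion is that these neurons receive about seven resolvable inputs of markedly unequal strength, with the largest averaging about six times each of the others, and that no sex difference is evident. The confidence interval across rats sets how large a difference remains possible. Whether the largest input reliably fires the cell requires current-clamp or cell-attached recording.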